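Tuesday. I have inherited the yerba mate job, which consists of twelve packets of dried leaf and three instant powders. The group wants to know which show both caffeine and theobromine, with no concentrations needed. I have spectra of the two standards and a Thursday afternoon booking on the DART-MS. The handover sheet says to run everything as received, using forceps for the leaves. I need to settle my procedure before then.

My first instinct is to contain the powders and treat the leaves as harmless, but that draws the line in the wrong place. Dry leaf is brittle, and hot helium can singe it and sweep flakes into the inlet. Every packet has the same targets, so I could easily mistake carryover for a real positive. All fifteen will therefore go inside filter paper, which traps the material but lets the desorbed alkaloids out.

I'll need gloves and 7 cm qualitative cellulose discs, 80 g/m². Folding each in half and in half again gives me a cone. I'll weigh 10 mg of leaf or 20 mg of powder into the very tip and let the holder squeeze it closed, with no adhesive or staples.

Position deserves the most care after that. The source goes 3 cm from the inlet, and the loaded tip has to sit on the central gas axis with the holder out of the stream. I'll use a printed frame with an open window, plus a height stop so that my placement doesn't masquerade as a difference between packets.

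Everything gets 30 seconds in positive mode with 3 L/min of helium. I'll begin the leaves at 350 °C with the grid at 50 V, and the powders at 200 °C with it at 350 V. Those aren't established optima. Theobromine will probably be the weaker target, so I'll run a typical packet in triplicate, altering height and temperature until it clears a signal-to-noise ratio of 3 every time. I won't chase it beyond 400 °C or a minute, where both paper and mate may be damaged.

Each setting needs an empty mounted cone first, and each strong sample needs another afterwards. I'll also check for specks on the interface and scorch marks, because support for this approach comes from a single instrument.

The paper may cost me sensitivity, especially for small peaks. If theobromine is missing, I'll write "not detected" and suggest extraction and LC-MS/MS.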